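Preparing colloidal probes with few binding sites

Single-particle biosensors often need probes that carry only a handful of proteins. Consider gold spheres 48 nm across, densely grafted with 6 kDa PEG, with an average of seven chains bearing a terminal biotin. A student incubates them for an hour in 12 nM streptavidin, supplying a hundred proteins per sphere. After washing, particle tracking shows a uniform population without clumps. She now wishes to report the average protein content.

It is tempting to answer seven, since the bond is strong and protein is plentiful. The true mean is probably below one. Even a PEG of dispersity 1.02 varies in length by about 14%, and a biotin on a typical chain has many longer neighbours to shelter it. Such burial can reduce the association constant k from 10⁷ M⁻¹s⁻¹ to the order of 10²–10³ M⁻¹s⁻¹.

For excess protein at concentration C, the fraction of sites occupied after time t is f = 1 − exp(−kCt). The student's conditions give about 4% at most. Her size measurement offers no warning, because empty and loaded spheres can look alike.

The principal remedy is to make the background clearly shorter than the tether, for example 3 kDa beneath her 6 kDa biotin chains. Where equal lengths are unavoidable, loading should begin at micromolar concentrations. In either case, particles are added gradually to stirred protein, which keeps aggregation low over a wide range of excess.

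Loading is then measured through binding. Prepare samples at tenfold intervals of protein concentration, together with a reference whose biotins protrude and whose activity has stopped rising with added protein. Wash them, bring them to one particle concentration, and measure initial capture rates on a biotin-coated slide. Deduct the rate on a blocked slide. All rates must lie well below the transport limit, since otherwise they mainly report how quickly particles arrive.

The mean protein count is m = N × (rate/reference rate), where the saturated loading N cannot exceed the biotin count. Poisson statistics give an empty fraction of exp(−m). Thus, if N is seven, a sample with one tenth of the reference rate is about half empty. Repeating with longer incubations shows whether the remaining sites are slow or permanently buried.

These estimates assume that capture is proportional to protein count, and the supporting evidence is narrow. Other sizes and chemistries need their own titration, while short or sparse coatings may hinder binding much less.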